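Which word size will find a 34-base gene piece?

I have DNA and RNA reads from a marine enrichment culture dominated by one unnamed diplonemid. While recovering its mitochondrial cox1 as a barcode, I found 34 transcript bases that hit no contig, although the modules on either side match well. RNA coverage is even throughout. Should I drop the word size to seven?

Even seven may fail. Those bases may be the heavily edited end of a module you already have, since clustered A-to-I and C-to-U changes cut alignments short in diplonemid mitochondria. Pull about 50 genomic bases beyond each match, on the side facing the gap and oriented like the transcript. Convert G to A and T to C in flanks and transcript, then extend each match without gaps. Restore the letters. If every difference is DNA A to cDNA G or DNA C to cDNA T across the gap, move the boundaries and add no module.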